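Does a genetic label mean the same thing throughout an animal? One Cdh5-Cre mouse line, used to mark blood vessel lining, also marks neurons in sensory ganglia, probably through brief activity in the embryo. Fluorescent area therefore exaggerates vessel area there. In general, specificity shown in one tissue need not hold in the next.

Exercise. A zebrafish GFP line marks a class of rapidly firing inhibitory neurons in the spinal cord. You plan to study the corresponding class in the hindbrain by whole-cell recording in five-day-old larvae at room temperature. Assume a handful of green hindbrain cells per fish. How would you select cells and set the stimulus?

Solution. The line's identity comes from one region, and elsewhere its transgene may be active in other neurons. The hindbrain corresponds to the ganglion, and its green cells might correspond to the unexpected sensory neurons. If so, their firing would be assigned to the wrong class. Shape readily separates neurons from vessels, but separating two kinds of neuron may require physiology.

Nothing yet shows that this fish line misleads. However, a thinly labeled population can be a different type altogether: mouse G42 cells are fast-spiking in neocortex, but adapting and about seven times higher in resistance in piriform cortex.

Map GFP against an independent marker of the class. Measure resistance with a small pulse, and calculate steps as desired voltage change divided by resistance. Record green spinal cells as technical controls and independently marked hindbrain cells as benchmarks. Let the green hindbrain cells represent the class only if they group with those benchmarks.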